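In a fly gut carrying the standard Notch reporter, cells called enteroblasts stain brightly while neighbouring stem cells stay blank. Those stem cells do have weak Notch activity, which a more sensitive reporter reveals.

Embryonic neurons can mislead similarly. Stripes of guidance protein that repel one population leave another evenly scattered, yet with five times as much protein the second population gathers on the stripes. Both tests, tuned to the readier responder, turn "less" into "none".

**Worked case**

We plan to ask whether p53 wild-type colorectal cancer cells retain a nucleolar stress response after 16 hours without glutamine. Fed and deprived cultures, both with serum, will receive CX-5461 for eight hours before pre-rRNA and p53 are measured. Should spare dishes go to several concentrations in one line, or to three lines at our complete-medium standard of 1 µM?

The standard was set on responsive cells, and anything with a higher threshold will look inert under it. Deprived cultures stand where the stem cells and scattered neurons stood, so even three flat lines could falsely suggest a broken pathway. The remedy follows the stripes: more input is needed, because a better p53 blot cannot reveal stress that was never induced.

Choose several concentrations. For reasons still unknown, 1 µM can fail to lower pre-rRNA or raise p53 without glutamine, whereas about 10 µM can do both. Compare vehicle, 1, 3 and 10 µM in both media, each against its own vehicle. Establish which dose lowers pre-rRNA in deprived cells before blaming any later step.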